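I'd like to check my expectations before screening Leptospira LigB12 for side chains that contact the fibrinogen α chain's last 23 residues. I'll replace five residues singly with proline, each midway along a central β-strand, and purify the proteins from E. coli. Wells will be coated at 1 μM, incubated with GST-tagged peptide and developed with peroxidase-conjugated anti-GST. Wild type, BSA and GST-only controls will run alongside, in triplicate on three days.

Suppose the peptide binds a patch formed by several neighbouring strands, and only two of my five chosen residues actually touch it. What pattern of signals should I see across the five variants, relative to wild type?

You will probably see reduced binding for most or all five variants, some close to background, with no reliable separation between the two contact residues and the other three.

The pattern you are hoping for, two low signals and three like wild type, requires each substitution to remove a side chain while leaving the rest of the surface in place. Could proline do that here? It has no backbone NH to donate a hydrogen bond, and its ring holds the phi angle near −65°, whereas a β-strand prefers roughly −120°. An edge strand or loop can sometimes accommodate this, but the middle of a central strand has partners on both sides. The cost is often several kcal/mol, comparable to the entire folding stability of a small immunoglobulin-like domain.

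That might matter less if the peptide recognised a short linear stretch. Your patch, however, depends on several strands being aligned, so unfolding or even local distortion can destroy it wherever the substituted side chain points. Some variants may also express poorly, aggregate or coat differently. One might tolerate the change and keep binding, which would argue against that residue being an essential contact, but a low signal would be uninterpretable.

Your controls would not reveal the cause. BSA and GST alone measure background, and repeating on three days would simply reproduce the loss from a misfolded protein.

I would make alanine substitutions instead, choosing residues whose side chains face the solvent in a structure or model. Compare each protein with wild type by circular dichroism or thermal melting, confirm similar coating, and titrate the peptide. Then you could reasonably expect three variants near wild type and two with weaker binding, provided those two contacts contribute appreciable binding energy.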